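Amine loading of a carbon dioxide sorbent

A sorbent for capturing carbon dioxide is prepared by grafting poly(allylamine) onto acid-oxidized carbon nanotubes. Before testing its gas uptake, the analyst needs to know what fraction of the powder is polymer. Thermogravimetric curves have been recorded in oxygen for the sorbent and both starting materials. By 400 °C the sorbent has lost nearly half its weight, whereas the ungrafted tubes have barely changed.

Determine this loading from nitrogen content. Oxidized tubes that resist oxygen on their own appear to burn together with a polyamine coating, so the weight lost by 400 °C can include much nanotube carbon. Assigning it to polymer can double or triple the apparent loading. Subtracting the starting materials' curves does not help, because the effect requires both components together.

1. Wash away free polymer and nitrogen-bearing reagents or solvents, and dry thoroughly.
2. Obtain replicate CHN analyses of the sorbent, the oxidized tubes and the polymer in the form applied. A hydrochloride cannot stand in for the free amine.
3. Confirm that the nitrogen increase is well above the scatter.
4. From the nitrogen mass percentages, calculate polymer wt% = 100 × (N_sorbent − N_tubes)/(N_polymer − N_tubes). The remainder is nanotube.

The calculation assumes that grafted and neat polymer share one composition. Early burning has been inferred for only a few related coatings, so test for it here: a thermal loss far exceeding the calculated polymer plus the bare tubes' contribution suggests that it is happening.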